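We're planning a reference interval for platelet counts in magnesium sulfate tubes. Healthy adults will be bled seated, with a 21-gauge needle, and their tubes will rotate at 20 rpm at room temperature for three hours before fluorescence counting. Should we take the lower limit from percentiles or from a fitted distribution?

**Best answer:** Either would describe blood that has spent hours waiting, and an unstabilised sample loses its original contents as it waits. Residues of the drug metronidazole dwindle in refrigerated eggs, for unknown reasons, until a contaminated egg can test clean. Your loss comes from platelets clumping, and it would drag the limit down, so that patients with truly low counts could pass as normal.

Magnesium sulfate is stable only when left still. Three hours of rotation removes about a third of the count, much like the 30% lost in citrate, whereas EDTA barely changes. A mildly low value after that treatment is probably a normal one. Stand the tubes upright, invert only at collection and just before analysis, and take your percentiles from those counts.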